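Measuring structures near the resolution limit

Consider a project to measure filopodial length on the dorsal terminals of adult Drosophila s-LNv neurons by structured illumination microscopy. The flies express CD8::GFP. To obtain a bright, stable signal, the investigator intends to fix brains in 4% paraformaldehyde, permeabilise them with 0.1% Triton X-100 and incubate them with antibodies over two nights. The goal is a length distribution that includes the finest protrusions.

The detail that matters here is the fixation and detergent staining that precede the microscope. After such treatment, s-LNv terminals can show substantially fewer filopodia than unfixed ones, although the branches and boutons look intact. The processing is probably to blame, perhaps through physical damage or removal of membrane label. Finer optics cannot be relied on to recover what is missing, and a length distribution from these slides would describe only the protrusions that remained visible.

The preparation therefore comes before the choice of instrument. Dissect one brain at a time without fixative, mount it in saline and record native GFP fluorescence at once. Hold the interval from dissection to acquisition constant. Retain CD8::GFP, as a cytoplasmic fill can overlook filopodia even in a living neuron.

Before trusting the distribution, score the same terminals blind while live, after fixation and after staining, with unfixed brains held in saline for matching times. This locates any loss and reveals drift in saline. For this project, measure lengths in fresh brains, using a confocal if the structured illumination system cannot accommodate them.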